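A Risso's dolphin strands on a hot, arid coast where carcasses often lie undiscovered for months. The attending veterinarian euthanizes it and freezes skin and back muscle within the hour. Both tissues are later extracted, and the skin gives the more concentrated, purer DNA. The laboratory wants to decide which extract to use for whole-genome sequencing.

If breaks accumulate randomly at k per base per day for t days, and extraction adds b per base, mean fragment length is roughly L = 1/(b + kt). Concentration measures mass and does not reveal L.

During mummification, t is large and k is probably higher in exposed skin, which favours frozen deep muscle. Here t is under an hour, so kt is negligible and both tissues approach 1/b. Yield and purity therefore decide, and the laboratory should use skin.

This model is simplified and laboratories' experiences vary, so verify length on the customary gel.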